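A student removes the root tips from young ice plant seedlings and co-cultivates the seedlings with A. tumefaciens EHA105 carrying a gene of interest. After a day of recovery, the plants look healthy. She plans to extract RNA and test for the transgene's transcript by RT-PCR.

Question 1. Which organ should she collect?

She should collect cotyledons, where this strain gives most transient expression. Roots show none by GUS staining and risk a false negative.

Question 2. Was cutting the roots pointless, then?

No. Wounding increases how many seedlings are transformed, but its location does not predict which organ expresses the gene.

Question 3. How can she confirm her choice?

Because the pattern rests on limited evidence, she should infect a parallel batch with intron-containing GUS, stain the seedlings whole and see where the blue appears.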